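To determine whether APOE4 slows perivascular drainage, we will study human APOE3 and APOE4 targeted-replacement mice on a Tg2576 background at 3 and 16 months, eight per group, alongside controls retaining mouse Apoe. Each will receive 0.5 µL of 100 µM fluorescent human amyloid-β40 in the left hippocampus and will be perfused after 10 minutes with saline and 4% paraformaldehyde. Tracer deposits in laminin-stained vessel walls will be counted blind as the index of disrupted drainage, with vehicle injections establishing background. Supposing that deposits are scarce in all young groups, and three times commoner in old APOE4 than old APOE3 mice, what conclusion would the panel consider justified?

Counting tracer in vessel walls works as a drainage index in brains with no existing amyloid. It relies on the walls offering broadly similar binding sites, so that extra retained peptide reflects a change in its passage along them.

Old Tg2576 mice cannot be assumed to meet that condition. They overproduce human amyloid-β and develop plaques and cerebral amyloid angiopathy with age. Human APOE tends to delay deposition, but APOE4 favours earlier and more vascular amyloid than APOE3. Soluble amyloid-β40 readily docks onto existing fibrils, with no nucleation lag, so ten minutes of exposure to a 100 µM injection is ample to label deposits within reach. The tracer therefore doubles as a stain for vascular amyloid.

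To account for the result, old APOE4 mice would need roughly three times as many amyloid-bearing vessels near the injection, which is entirely plausible. Scarce deposits in young mice fit equally well, because amyloid has not formed at 3 months. Vehicle injections cannot expose the problem, since endogenous amyloid carries no fluorescent label, and the mouse Apoe controls have an amyloid burden of their own. Drainage may truly be impaired as well, but the count cannot separate the two effects.

The panel would be justified in concluding only that old APOE4 mice on this background retain more tracer in vessel walls, most likely in large part through binding to existing angiopathy. Slower drainage would not be established. Sections should be co-stained with a spectrally distinct fibril dye, such as methoxy-X04, and amyloid-free vessels compared separately. Applying tracer to sections from uninjected old mice would show whether binding alone reproduces the difference. The drainage question is best tested in APOE3 and APOE4 mice lacking the APP transgene, with a non-binding tracer such as fixable dextran alongside.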